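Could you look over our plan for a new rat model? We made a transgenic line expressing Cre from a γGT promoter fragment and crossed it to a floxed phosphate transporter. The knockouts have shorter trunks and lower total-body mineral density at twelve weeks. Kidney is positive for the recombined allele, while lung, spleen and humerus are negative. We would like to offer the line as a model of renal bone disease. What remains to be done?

Examine the vertebral column first, because it contributes to both readouts and the humerus cannot speak for it. The two develop from different embryonic tissues, and in mice γGT-Cre can delete in spine while long bone stays negative. That evidence is narrow, and your rat transgene may behave differently, so check directly.

Take lumbosacral vertebrae, spinal cord and tail vertebrae from several knockouts and assay each for the recombined allele. Include kidney as a positive control and ear to detect germline deletion. Inspect pups for curled tails, and X-ray rats of both genotypes however healthy they look. Fused or wedge-shaped vertebrae can shorten a trunk and skew projected density either way without any renal contribution.

Should the column prove positive, flag trunk length and total-body density as possibly confounded, and use a reporter to find out whether the affected cells express your transporter. Base the renal claim on unrecombined limb bones together with phosphate and hormone levels. Before distributing the rats, seek confirmation with a second or adult-induced tubule driver, bearing in mind that both mechanisms may operate.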